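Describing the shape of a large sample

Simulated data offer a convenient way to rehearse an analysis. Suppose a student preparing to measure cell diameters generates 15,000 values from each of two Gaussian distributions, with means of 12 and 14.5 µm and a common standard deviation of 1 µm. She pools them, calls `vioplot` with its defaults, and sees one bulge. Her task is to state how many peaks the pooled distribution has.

The distribution has two, and the picture conceals them. Equal Gaussian groups of spread σ are bimodal beyond a separation of 2σ, but Gaussian smoothing with bandwidth h raises that threshold to 2√(σ² + h²). Neither a large sample nor a textbook bandwidth guarantees that h is small enough, because software makes its own choice. Always follow a lone bulge with `diptest::dip.test(x)`, reading a small p-value as evidence against a single mode, and inspect `DataVisualizations::MDplot(x)` as a second view. The default violin alone never establishes unimodality.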